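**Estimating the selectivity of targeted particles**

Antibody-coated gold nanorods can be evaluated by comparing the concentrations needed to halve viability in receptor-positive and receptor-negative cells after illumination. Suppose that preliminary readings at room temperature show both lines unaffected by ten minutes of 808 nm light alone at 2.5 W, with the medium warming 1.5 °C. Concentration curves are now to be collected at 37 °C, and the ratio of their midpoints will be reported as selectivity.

This ratio reflects targeting only if light alone spares both lines. At 37 °C, presume that 2.5 W does not. Tolerated power can shrink three- to fivefold, however reassuring the thermal dose calculated from the medium.

Because that factor is only a provisional guide, test each line without particles at 37 °C, from zero to 1.25 W in 0.25 W steps. Compare 24-hour viability with equally warmed dark controls. Collect both concentration curves below the first decline in either line, at a power preserving 90% viability. Then divide the receptor-negative midpoint by the receptor-positive one.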